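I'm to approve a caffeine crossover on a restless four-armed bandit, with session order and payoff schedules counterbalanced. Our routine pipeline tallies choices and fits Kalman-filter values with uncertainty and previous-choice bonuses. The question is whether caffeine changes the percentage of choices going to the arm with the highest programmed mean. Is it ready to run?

Practice is the obvious worry, but counterbalancing covers it. I pause instead at the one-trial limit on repetition, since a wrong constraint displaces its error into whatever is estimated. Dengue prevalence estimators that assume identical blood profiles across sites probably turn site differences into prevalence errors this way.

In bandits, older repetition resembles uncertainty avoidance, so a drug that weakens it can conceal reduced exploration. Estimating exploration would call for a decaying choice trace with drug shifts on weight and update rate.

But the harm needs a fitted quantity to land in, and our percentage comes straight from recorded choices and programmed payoffs. The exploration coefficient may well be biased without moving that tally at all. I'll approve the plan as written and compare each person's percentages between sessions.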